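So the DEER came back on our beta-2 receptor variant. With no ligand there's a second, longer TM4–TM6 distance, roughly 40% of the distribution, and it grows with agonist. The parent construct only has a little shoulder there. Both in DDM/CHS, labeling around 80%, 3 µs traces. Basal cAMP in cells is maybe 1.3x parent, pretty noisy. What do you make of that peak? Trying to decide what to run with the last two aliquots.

My best bet is an active-like, TM6-out population, since agonist increases it. The modest cAMP change is compatible with that, because detergent can shift the equilibrium, even when the parent looks mostly inactive, and TM6 opening doesn't guarantee coupling. Whether DDM/CHS exaggerates your variant's shift is uncertain, so check for sensitization in cells with a partial agonist at matched expression.

I'd run one aliquot with saturating inverse agonist, say 50 to 100 µM ICI-118,551, in excess over receptor. If the peak collapses, you have a reversible shift toward activation. If it stays, suspect damaged or aggregated protein, and use the last aliquot for SEC and radioligand binding. Otherwise, use it for agonist plus Nb80 or mini-Gs, to see whether your peak matches the fully active distance.

Before thawing anything, refit the existing traces globally with varied backgrounds. At 3 µs, populations get shaky beyond about 45 Å, so that 40% may move.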